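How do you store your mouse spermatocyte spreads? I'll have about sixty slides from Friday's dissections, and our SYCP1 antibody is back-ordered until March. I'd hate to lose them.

Freeze them unstained at -80 °C. Standard PFA-fixed, dried-down spreads generally keep for many months that way, and SYCP1 is a robust target, so waiting until March should be fine.

1. Make the spreads as usual, typically in 1% PFA with 0.15% Triton X-100, and leave them in a humid chamber for at least two hours.
2. Let them dry, rinse twice for about two minutes in 0.4% Photo-Flo, and air dry completely. Moisture at freezing is the main thing to avoid.
3. Label them in pencil and pack them in small boxes or mailers, one staining session per pack, with controls and experimental animals together.
4. Seal each pack in a bag with desiccant and freeze it the same day they finish drying.
5. When you need a pack, let it reach room temperature while still sealed, about 20 to 30 minutes, to prevent condensation. Then wash in PBS and block as usual. Avoid refreezing.

If space is short, -20 °C is a reasonable alternative, provided the freezer is not frost-free. Split the slides from each animal between two freezers if you can.

Before freezing the batch, stain one slide per animal for SYCP3 so you know the spreads are good while there is still time to make more. If you also want recombination foci such as MLH1 or RAD51, stain those early, as they can be less forgiving of storage. In March, titrate the new antibody on a few spare wild-type slides before committing the rest.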